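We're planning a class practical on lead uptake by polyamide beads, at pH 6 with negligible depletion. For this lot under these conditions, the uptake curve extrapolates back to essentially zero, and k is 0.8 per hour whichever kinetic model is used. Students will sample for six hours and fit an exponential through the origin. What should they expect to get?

They are imposing a starting value, and a wrong one would leave the other parameters to make up the difference. With plastic particles, that often matters. A burst of uptake accompanies the formation of diffusion layers, and an exponential tied to zero absorbs it by overstating k, sometimes tenfold.

That requires a burst large enough to show as a positive intercept, though. Your curve has no appreciable intercept, and changing the model leaves the constant alone. Those are exactly the conditions in which the simple fit suffices.

Have them fit q = qe[1 − exp(−kt)] as planned. They should get about 0.8 per hour, give or take their measurement scatter. Expect half the final uptake at roughly 52 minutes, 95% just before four hours, and a nearly flat curve by the end.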